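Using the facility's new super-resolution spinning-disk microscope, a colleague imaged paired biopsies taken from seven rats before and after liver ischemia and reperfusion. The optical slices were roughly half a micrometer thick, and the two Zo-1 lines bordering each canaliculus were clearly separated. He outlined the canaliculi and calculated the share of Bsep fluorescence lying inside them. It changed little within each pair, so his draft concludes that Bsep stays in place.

That conclusion is premature. As with a point scanner, these thin slices may cross bare lumen or microvilli, which probably explains why an inside fraction can miss real retrieval. Pairing cannot remove that variation.

He should draw perpendicular profiles where both Zo-1 peaks are equally bright and discard the central signal. The score is junctional Bsep, summed over 0.5 µm centered on each peak, divided by cytoplasmic Bsep, summed over the next 0.5 µm outward plus a deeper 1 µm on each side. After checking that known retrieval lowers it on this instrument, he can repeat the paired comparison.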